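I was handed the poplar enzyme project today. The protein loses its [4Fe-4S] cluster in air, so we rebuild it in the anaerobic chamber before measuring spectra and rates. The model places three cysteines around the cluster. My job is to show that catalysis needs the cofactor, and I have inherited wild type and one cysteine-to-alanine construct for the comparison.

I need a cluster-free control, and this construct may not provide one. Reconstitution could give it nearly normal absorbance and about two-thirds activity. That tolerance is far from universal, so I'll test it. I'll divide its A410/A280 by wild type's right after purification, matching air exposure, and again after identical reconstitution and desalting. Any defect should be clearest beforehand. I'll also make the remaining singles, all doubles and the triple, check folding, and look for stepwise activity loss. The reconstituted triple will be my candidate negative control.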